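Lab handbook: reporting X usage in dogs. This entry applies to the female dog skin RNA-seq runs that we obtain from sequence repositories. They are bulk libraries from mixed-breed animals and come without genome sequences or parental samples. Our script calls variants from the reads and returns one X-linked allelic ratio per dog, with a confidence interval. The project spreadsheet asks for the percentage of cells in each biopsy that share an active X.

The usual practice is to enter any tight X ratio as that percentage, but libraries with imbalanced autosomes can give equally tight ratios, even after reference-bias filtering.

1. Rerun each dog on the two autosomes most similar in size to the X, because X-inactivation cannot explain imbalance there.
2. Keep variant calling, thresholds and the folded fit unchanged, so the estimates are comparable. Balanced chromosomes typically score 0.50–0.60.
3. Reject the run if either autosome reaches 0.60, since whatever disturbs even one might also disturb the X.
4. Enter percentages only for runs passing both, because the others would exaggerate skew.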